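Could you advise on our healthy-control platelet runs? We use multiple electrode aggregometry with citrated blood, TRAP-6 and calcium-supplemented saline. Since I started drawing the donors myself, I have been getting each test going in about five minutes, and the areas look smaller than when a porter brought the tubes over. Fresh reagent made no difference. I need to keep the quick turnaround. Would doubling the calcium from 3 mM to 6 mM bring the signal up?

Try leaving the calcium out altogether and diluting with 0.9% NaCl. Your faster handling probably explains the drop. With 3 mM CaCl₂, expect to lose almost a third of the TRAP signal by testing at five minutes, whereas unsupplemented saline loses essentially nothing and seems to overtake it. Return to calcium whenever tubes stand for half an hour to two hours.

This is not firmly established, so divide several donors' samples between the two solutions, immediately at your usual five minutes and again at 30, and examine the paired differences with confidence intervals.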